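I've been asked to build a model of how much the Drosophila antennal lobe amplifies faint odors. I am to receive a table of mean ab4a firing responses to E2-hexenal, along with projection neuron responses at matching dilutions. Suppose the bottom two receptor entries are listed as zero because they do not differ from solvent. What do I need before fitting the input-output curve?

Those entries come from recording neurons singly and averaging, while each projection neuron receives dozens of converging axons. Terminal calcium imaging can detect input that such averages miss, probably by pooling, though the evidence is limited. False zeros would exaggerate my amplification estimate.

I can't simply substitute calcium for spikes, since it doesn't always follow firing. Modeling a treatment's effect on sensitivity would need spike dose-response curves as well. I'll replace the zeros with confidence bounds and request terminal imaging, in the recorded genotype, before calling either input absent.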